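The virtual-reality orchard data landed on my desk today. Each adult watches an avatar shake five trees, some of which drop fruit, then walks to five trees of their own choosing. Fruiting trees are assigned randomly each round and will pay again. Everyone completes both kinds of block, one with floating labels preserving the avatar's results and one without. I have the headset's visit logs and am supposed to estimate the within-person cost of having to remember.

Someone who revisits all five trees, barren ones included, loses fruit without forgetting any location. Removing labels can push a minority into doing this, however well trained, so even my paired average could mistake changed strategy for forgetting. I'll classify each person separately by block type, counting them as a copier if they match the avatar's whole set on at least half the rounds containing a barren tree. Then I'll count who switches and describe the gap with and without them. Learning why they switch would take interviews and separate location and outcome recall tests.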